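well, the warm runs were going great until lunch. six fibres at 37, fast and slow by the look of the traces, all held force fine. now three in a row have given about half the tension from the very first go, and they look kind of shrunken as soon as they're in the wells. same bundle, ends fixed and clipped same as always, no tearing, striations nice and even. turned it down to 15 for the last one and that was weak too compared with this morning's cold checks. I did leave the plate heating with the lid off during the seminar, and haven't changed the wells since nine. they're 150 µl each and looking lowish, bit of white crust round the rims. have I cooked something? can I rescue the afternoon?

Your wells have almost certainly evaporated, and yes, you can rescue the afternoon. The low levels and white crust mean the solutions have concentrated, and high ionic strength cuts force at either temperature. That fits the immediate shrinking too. Hours of warmth may also have degraded the creatine phosphate, ATP and any creatine kinase. The bundle should be fine if it stayed cold.

Empty every well, including the relaxing and preactivating ones, wash off the crust with several rinses of distilled water, and dry them. Rinse the hooks gently too. Let the plate cool, then refill from fresh aliquots or stocks that stayed capped and cold, adding fresh creatine kinase if you use it. Don't just top up, because water won't restore anything that has degraded and more solution leaves the excess salt behind.

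Mount a new fibre and do your usual check at 15°C. If its width and tension match this morning's, go back to 37°C and carry on. You should know in about half an hour.

If it's still weak or shrunken, thaw a different batch of solutions, especially if today's tubes sat on the bench. If width is normal but force stays low, check the transducer with a known weight, since it also sat by the heat. If that passes, switch to a fresh bundle.

Exclude the three weak fibres and note why. They may recover in fresh solution, but I wouldn't use them for data. The morning six are probably fine, though it's worth plotting their tension against time of day in case the drift began before lunch.

From here on, keep the lid on between runs, turn the heat down for breaks, and change the warm wells for each fibre, or about every 30 minutes. At 150 µl, losing just 15 µl concentrates everything by 11%, well before you'd see a crust.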